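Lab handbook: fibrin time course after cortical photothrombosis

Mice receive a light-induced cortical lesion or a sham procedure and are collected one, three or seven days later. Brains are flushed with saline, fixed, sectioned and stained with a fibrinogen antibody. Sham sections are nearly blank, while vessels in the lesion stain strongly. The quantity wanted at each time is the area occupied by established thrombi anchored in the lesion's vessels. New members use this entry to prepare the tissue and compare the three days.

A hurried measurement from a poorly flushed brain would overstate thrombus area, because the antibody also stains fibrinogen in leftover plasma. Thorough perfusion prevents that error.

Flushing becomes a problem when the question is when coagulation first begins. Early coagula may be moving or barely attached, and losing them makes onset appear late. Here the target is established, anchored thrombus, which stays in place. Ordinary perfusion is suitable, and no live imaging or unperfused group is needed.

1. Collect lesioned and sham mice together on each day. This keeps handling differences from being mistaken for changes over time.
2. Under deep anaesthesia, perfuse through the heart with saline at the lab's standard rate until the outflow clears. A consistent flush gives a consistently low plasma background.
3. Follow with cold 4% paraformaldehyde, then post-fix and cryoprotect all brains on the same schedule. Fixation affects antibody binding, so it must match across groups.
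4. Cut evenly spaced sections through the lesion and the corresponding sham cortex. Regular spacing avoids selecting only the most striking vessels.
5. Stain for fibrinogen and a vessel marker, and include a section without primary antibody. The marker separates thrombi from protein that has leaked into tissue, while the blank reveals nonspecific signal.
6. Image with fixed settings and apply one threshold, derived from the perfused shams, to coded slides. This keeps expectations from influencing the measurement.
7. Divide the stained area inside vessels by the tissue area examined, and average the sections for each mouse. Sections from one brain are not independent replicates.
8. Compare the days using those per-mouse values and their matching shams. Report the result as established thrombus burden, since that is what this preparation measures.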